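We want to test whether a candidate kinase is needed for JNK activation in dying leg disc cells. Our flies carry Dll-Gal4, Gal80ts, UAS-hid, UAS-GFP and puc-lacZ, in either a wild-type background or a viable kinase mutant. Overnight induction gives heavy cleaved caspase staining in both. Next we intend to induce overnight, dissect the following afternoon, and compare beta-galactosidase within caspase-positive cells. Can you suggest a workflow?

First find a schedule at which wild-type dying cells visibly express the reporter. After overnight induction and recovery, many will be far enough into apoptosis to have lost it. Both genotypes could then look blank, whatever the kinase does. Fixing directly after a brief induction could also leave both blank, since caspases become active hours before the reporter builds up.

1. Grow the wild-type ablation stock at 18 °C and induce at 30 °C for just 6 h.
2. Return the larvae to 18 °C and collect leg discs after 0, 6, 12 and 24 h. Six hours of recovery is the best first guess, but it rests on qualitative wing disc imaging and needs checking in your tissue.
3. At each time, collect identically shifted larvae without hid to establish normal puc-lacZ levels.
4. Stain for cleaved caspase and beta-galactosidase. Outline the driver domain using GFP, then score caspase-positive and caspase-negative cells within it separately.
5. Choose the schedule with the clearest reporter in dying cells, even if the ablation looks modest. When caspase appears without reporter induction, try longer recovery first. When there is heavy death and only survivors stain, reduce the pulse.
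6. Run mutant and wild type together on that schedule, each with its own hid-free control and the same imaging settings. Compare reporter intensity in dying cells, summarized per larva.
7. If the mutant is dimmer, examine earlier and later collections too. A mutation that changes the pace of death could move the interval in which the reporter is visible.

A reduction across these times, while wild-type dying cells are clearly labeled, supports a role for the kinase in the response. Report labeled survivors separately, and remember that those inside the GFP domain may be reacting to Hid they made themselves.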